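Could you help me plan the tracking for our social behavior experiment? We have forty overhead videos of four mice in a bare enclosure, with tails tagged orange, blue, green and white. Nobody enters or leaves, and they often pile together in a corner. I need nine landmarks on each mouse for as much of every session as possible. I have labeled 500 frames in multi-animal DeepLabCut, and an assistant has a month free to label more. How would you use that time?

I would first move your labels into a single-animal project, giving each mouse its own set of body parts. In those corner piles, multi-animal mode will drop points and swap mice as it assembles and links bodies. A month of extra labeling is unlikely to cure that. Single-animal mode returns every named point, and your tags can tell it whose point is whose.

Here is the plan.

1. Check that the tags show in the videos. If a session lacks them, track about six points per mouse in multi-animal mode, fix the swaps, and draw two points on each mouse in its own color. Use such marked footage for both training and prediction.
2. Start a project with `multianimal=False` and define 36 parts, from `orange_nose` through `white_tailbase`. Connect only parts belonging to the same mouse.
3. Transfer your annotations, making sure that every mouse is labeled in every frame and that names follow tag colors. Arbitrary individual numbers will not do.
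4. Train, then have your assistant add batches of about 200 frames, rich in piles, until held-out accuracy plateaus.
5. Hand-label separate test scenes, both piled and spread out. Set a distance tolerance, and require the right mouse and landmark too.
6. For both projects, divide correct points by all ground-truth points and, separately, by predicted points. Choose on the first ratio. The second forgives missing points and can make the projects look alike.
7. Count position, landmark and identity errors separately, as the new project may make more of the first two. Screen for jumps and unrealistic body lengths.

Cut any stretch when a mouse is out of the enclosure, since it will be predicted anyway. If you later add shelters, or false points become costlier than gaps, reconsider multi-animal mode. The evidence here is modest and does not cover newer models built for crowds, so let your test scenes decide.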